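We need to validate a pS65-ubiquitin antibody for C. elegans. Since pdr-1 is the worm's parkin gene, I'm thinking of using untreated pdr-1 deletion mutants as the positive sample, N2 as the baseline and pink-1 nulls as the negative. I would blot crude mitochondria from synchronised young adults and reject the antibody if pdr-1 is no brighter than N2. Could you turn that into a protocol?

Concentrating mitochondria is the usual first move, but it could make you reject a good antibody. Untreated parkin-null flies have a large pS65-Ub excess in whole lysate, while their crude mitochondrial fractions show hardly any. Your worms may or may not share either feature, so test the positive sample along with the reagent.

1. Grow all three strains together, wash away the bacteria, and halve each harvest. Having both preparations from the same animals matters more than anything else here.

2. Put one half directly into cold RIPA (50 mM Tris pH 7.4, 150 mM NaCl, 1% NP-40, 0.5% deoxycholate, 0.1% SDS) with protease and phosphatase inhibitors. The fly recipe uses 180 µL per tube, which you can adjust to your worm pellet.

3. Try three 10-second bursts with 1.4 mm ceramic beads, chilling between them. Check under a microscope that the cuticles have broken.

4. Leave on ice for 10 minutes, spin for 5 minutes at 21,000 × g, transfer the supernatant, and spin it for 10 more.

5. Make mitochondria from the other half as you normally would.

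6. Load 30 µg of all six samples on one gel, with purified pS65-Ub and unmodified ubiquitin in spare lanes. Transfer to one membrane and read everything from the same exposure.

7. Compare pdr-1 with N2 within each preparation, and check that the signal disappears in pink-1 nulls.

An excess confined to lysate points to a problem with enrichment. An excess preserved in both means either preparation will serve. If neither shows one but the antibody distinguishes the purified standards, untreated pdr-1 worms may simply be a poor positive control, and you will need another.

Judge the antibody on the direct lysates and specificity controls, and admit mitochondrial preps to the protocol only if they keep the mutant's advantage over N2.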